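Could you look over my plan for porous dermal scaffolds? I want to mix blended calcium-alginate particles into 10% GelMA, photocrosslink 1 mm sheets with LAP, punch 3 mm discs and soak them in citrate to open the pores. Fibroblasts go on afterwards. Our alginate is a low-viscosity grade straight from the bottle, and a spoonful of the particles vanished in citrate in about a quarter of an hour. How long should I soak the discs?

Shorten the alginate before you cast anything. Citrate removes the calcium, but the freed chains must still escape through GelMA, which probably holds long ones back. Your spoonful faced no such barrier. Even low-viscosity alginate can be about 170 kDa and stay trapped after two days, whereas chains near 16 kDa can clear in that time.

1. Stir 20 mg/mL aqueous alginate, covered, at 80 °C for three days.
2. Dialyze against water with a 3.5 kDa cutoff, then freeze-dry.
3. Redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride, blend for 30 seconds and centrifuge gently for five minutes.
4. Use 16 g of wet particles per gram of dry GelMA. Cast, chill at 5 °C for 15 minutes and photocrosslink.
5. Leach in 55 mM sodium citrate in phosphate-buffered saline at 37 °C for 48 hours. Rinse before seeding.

The evidence is qualitative and results differ between labs, so pilot this with fluorescein-labeled alginate and an unheated control. Image the disc centers before and after leaching. If signal persists, leach longer and check chain length.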